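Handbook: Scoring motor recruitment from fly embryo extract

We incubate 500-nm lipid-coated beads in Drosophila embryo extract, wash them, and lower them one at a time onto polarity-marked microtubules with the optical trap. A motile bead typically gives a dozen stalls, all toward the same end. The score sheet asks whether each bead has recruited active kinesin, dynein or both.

Scoring straight from these traces would label many mixed beads as single-motor beads, because all twelve stalls report on the side facing the microtubule.

1. Record several stalls, then lift the bead well above the glass to free it.
2. Shutter the trap briefly while watching, so that the bead tumbles.
3. Recapture it and retest on the same microtubule to sample another side.
4. Repeat, counting placements as your trials. Stalls in each direction establish "both". A single-motor call needs six agreeing active placements if the two directions are equally common, and more otherwise.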